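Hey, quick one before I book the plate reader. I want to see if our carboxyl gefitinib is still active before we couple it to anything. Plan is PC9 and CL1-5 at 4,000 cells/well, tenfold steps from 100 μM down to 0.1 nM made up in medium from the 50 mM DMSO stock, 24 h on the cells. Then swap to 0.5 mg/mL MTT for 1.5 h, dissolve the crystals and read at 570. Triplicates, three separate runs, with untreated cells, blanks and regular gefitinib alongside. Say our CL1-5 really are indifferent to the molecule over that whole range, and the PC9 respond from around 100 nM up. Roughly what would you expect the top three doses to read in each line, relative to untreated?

Let's follow a cell in the top well. We've diluted the stock 500-fold, so it meets 0.2% DMSO, with just 0.02% and 0.002% in the next two doses. Our untreated wells lack that solvent, but it usually takes around 0.5–1% to dent a one-day MTT signal. An indifferent CL1-5 cell should keep dividing.

A PC9 cell loses EGFR signalling within the first hour or so. Over the day it finishes any cycle it has committed to, stalls in G1 and may begin apoptosis. Its untreated counterparts only double about once, though, and an arrested cell still reduces MTT, so even full inhibition leaves plenty of signal.

Now we swap the medium, giving it 90 minutes without drug. Could it recover? Signalling may start to return, but that is far too short to replace missed divisions or dead cells, so we still read the day's effect.

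As rough estimates, we'd expect CL1-5 to read about 100% of untreated at 1 and 10 μM, and 90–100% at 100 μM. PC9 should read about 55–75% at 1 μM, 45–65% at 10 μM and 40–60% at 100 μM, flattening well above zero. Go ahead and book the reader.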